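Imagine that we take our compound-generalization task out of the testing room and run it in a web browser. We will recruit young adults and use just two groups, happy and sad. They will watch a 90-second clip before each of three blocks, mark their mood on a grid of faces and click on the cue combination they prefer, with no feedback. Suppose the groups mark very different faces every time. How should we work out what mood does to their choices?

The usual move is to point to the faces, declare the induction renewed and average all the clicks. The flaw is that the faces only tell you about reported mood. In young adults doing this task, ratings keep responding to the clips while the effect on choices dwindles from block to block. Average three blocks and you should expect to give up roughly a third to a half of the effect you started with. Dropping the neutral group or collecting responses in a browser does nothing to that averaging.

So put time in the model. Give happy a code of 1 and sad a code of −1, and call the blocks 0, 1 and 2. Run a mixed-effects logistic regression on the clicks, with group, block, group by block and random effects for participants. With these codes, twice the group coefficient is the first-block gap in log odds. Twice the interaction is how much that gap changes per block, and you should expect it to narrow.

For our online study, we report the opening gap as the headline and its change per block right beside it.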